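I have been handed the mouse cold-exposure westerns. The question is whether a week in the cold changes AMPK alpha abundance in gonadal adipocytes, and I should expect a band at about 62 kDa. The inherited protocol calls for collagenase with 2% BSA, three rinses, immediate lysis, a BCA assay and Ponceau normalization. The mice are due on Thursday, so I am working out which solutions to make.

What else will be in my lysate? Every microliter of that digestion buffer brings 20 µg of albumin, twice what I want in a whole lane. I cannot count on rinses to get rid of it, and adipocytes contribute little protein of their own. With an albumin fraction f, my real load becomes the nominal load × (1 − f). Ponceau stains albumin too, so it cannot correct the shortfall.

Worse, albumin runs at 60–65 kDa and can pick up antibody nonspecifically, right on top of my target. Switching to actin would help the denominator but leave that false signal.

These cells will never be cultured, so I will make both the digest and the rinses without BSA. I will use 0.05% collagenase I at 37°C for 45–60 minutes, then filter, rinse and lyse.

I do not expect to lose many cells, although that has barely been tested. Before Thursday I will halve a spare fat pad, give only one half BSA, and compare yields and blots for both albumin and AMPK.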